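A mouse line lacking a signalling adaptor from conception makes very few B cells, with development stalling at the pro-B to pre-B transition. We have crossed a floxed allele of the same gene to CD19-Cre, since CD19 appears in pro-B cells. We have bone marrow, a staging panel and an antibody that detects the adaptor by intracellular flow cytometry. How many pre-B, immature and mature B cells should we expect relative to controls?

The answer follows from the history of a single cell. Its promoter turns on, Cre accumulates, both alleles are eventually excised, and only then do the existing RNA and protein run down. If loss is roughly exponential, the fraction left at time t after synthesis stops is 2^(−t/h), where h is the half-life including dilution by division.

Meanwhile, the cell keeps developing. It fails only if the protein drops too low before the transition. If a fraction f of cells meets that condition, output is roughly 1 − f of normal, before any compensatory expansion. Copying the germline result assumes that f is near one, which promoter timing cannot establish. Estimate it as follows.

1. Measure excision in pro-B, pre-B, immature and mature cells, using a reporter within the floxed allele or genotyping sorted cells.
2. At each stage, calculate residual protein from fluorescence intensities as (deleted − background) / (stage-matched control − background). Without a reporter, read the staining distribution alongside the excised fraction. This step matters most, because an excised cell can still be well supplied.
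3. Compare deleted and undeleted cells within each mouse. A deleted share that shrinks with maturation suggests selection for escapees, while a growing share suggests continuing, tolerated excision.
4. Measure a downstream signal, remembering that it can weaken without costing any cells.
5. Run age-matched germline nulls alongside to show what absence from the outset does.

Predict a severe block only if most pro-B cells have already lost the adaptor. If they retain plenty, counts may be close to normal, unless later stages also need it. The same logic explains why Il2rb is required for iNKT cells in germline knockouts, yet its deletion by PLZF-Cre spares them. That precedent covers one driver and one allele, so your pilot must decide this case. Normal counts would show only that the loss achieved is tolerated.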